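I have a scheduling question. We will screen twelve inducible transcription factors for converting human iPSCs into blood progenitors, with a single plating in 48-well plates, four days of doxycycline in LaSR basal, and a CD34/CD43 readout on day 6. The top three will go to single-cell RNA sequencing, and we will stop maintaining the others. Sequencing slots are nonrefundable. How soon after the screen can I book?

Best answer: That depends on when your shortlist becomes trustworthy, and at present it comes from a single recipe. An order of merit found under one recipe need not survive another, because the ingredients and handling can help some candidates and hinder others.

Yours uses LaSR basal and no passage, which can badly understate endothelial factors in the same kind of starting cell. Replating can lift SOX17 from below one VE-cadherin-positive cell in twenty to more than two in five. Plain DMEM/F12 can lift ETV2 from about 30% conversion to above 90%. These effects are unexplained and may not extend to blood, but if they do, you could pay to sequence the runners-up.

Book for after a round that tests both variables, and keep all twelve lines until then. Run each factor in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and passaged with Accutase on day 2, with uninduced controls. Start from the SOX17 settings of about 18,000 cells/cm² on laminin-511 fragment, 5 µM Y-27632 and continued doxycycline. If these choices don't matter, the same leaders should emerge throughout. Otherwise, shortlist by each factor's best condition. Allow a week for that round and another to confirm in a second line, plus expansion time, and reserve your slot beyond that.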